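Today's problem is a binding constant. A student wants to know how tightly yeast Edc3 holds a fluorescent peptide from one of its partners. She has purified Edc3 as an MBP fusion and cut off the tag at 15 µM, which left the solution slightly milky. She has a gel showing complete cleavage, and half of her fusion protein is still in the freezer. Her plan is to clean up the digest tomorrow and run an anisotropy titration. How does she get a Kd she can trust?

Every point on her curve assumes a known concentration of dissolved Edc3, so we begin with that milkiness. It probably means condensates. You might add salt, dilute threefold and spin, but Edc3 droplets withstand both salt and glycerol. They also form below 1 µM, and she would still be at 5 µM. Spin, and she loses her protein. Skip the spin, and she titrates droplets.

What dissolves them is arginine, and it takes less at one hour than at one day. So please write this down: screen arginine, and add it early. Tomorrow's digest is the wrong starting material.

First, she keeps most of the frozen fusion tagged and cleaves small aliquots at 15 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP.

Second, within an hour of clouding, she adds pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, keeping protein concentration equal. High salt and glycerol get their own tubes.

Third, she checks each by microscopy, spins, and runs a gel. The soluble fraction is the Edc3 band in the supernatant divided by that in an equal unspun volume. She picks the lowest concentration that gives nearly one. These amounts are only starting points, since the evidence comes from imaging a few proteins and says little about yield.

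Fourth, she confirms that her protease works in that buffer and cleaves the batch with arginine already present. It stays in through chromatography and the last spin, or the droplets may return.

Finally, she measures the stock concentration and titrates that same day, holding arginine constant across the wells. Arginine can weaken native contacts too, so she repeats the curve at a second level that keeps Edc3 dissolved. She also checks oligomer mass and aggregates, because a clear tube does not prove proper folding. If the Kd shifts with arginine, she must report that dependence.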